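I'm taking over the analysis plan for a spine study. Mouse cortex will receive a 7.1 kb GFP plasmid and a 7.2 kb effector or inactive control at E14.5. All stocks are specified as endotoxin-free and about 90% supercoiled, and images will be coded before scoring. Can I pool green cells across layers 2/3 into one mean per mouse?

Scorer bias comes to mind first, but the coding deals with it.

Pooling assumes that two separate DNAs, pushed through tissue, end up in the same cells. That can fail when one moves more readily, probably because tissue sieves them. In cortex, a small reporter marks deeper, earlier-born neurons that a large effector misses, and averaging those in would weaken a real phenotype.

But such sorting needs a difference in mobility. Mine differ by only 0.1 kb and are equally supercoiled, which is just the condition recommended for co-expression. I have no reason to expect the deeper green cells to be selectively short of effector.

I'll pool as proposed, sampling green neurons across the labelled band in the same way for both groups. Each mouse contributes one mean spine density, and the deep cells stay in, with no depth cutoff or change of plasmids.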